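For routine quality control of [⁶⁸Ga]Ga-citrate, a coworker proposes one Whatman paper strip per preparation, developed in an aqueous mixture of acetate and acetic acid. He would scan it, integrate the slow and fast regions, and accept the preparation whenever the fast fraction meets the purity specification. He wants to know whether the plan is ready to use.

He should first run generator eluate alongside product, each on its own strip, under his everyday conditions. Unbound gallium can break into two bands on paper in aqueous acetate, and the faster one moves with the citrate. His single strip would count that band as product and could approve an impure preparation. Since outcomes vary by laboratory, his own controls should decide. If no eluate activity reaches the product's position, the plan can go ahead. If any does, he should adopt iTLC-SG in acetate and repeat the pair before accepting preparations.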